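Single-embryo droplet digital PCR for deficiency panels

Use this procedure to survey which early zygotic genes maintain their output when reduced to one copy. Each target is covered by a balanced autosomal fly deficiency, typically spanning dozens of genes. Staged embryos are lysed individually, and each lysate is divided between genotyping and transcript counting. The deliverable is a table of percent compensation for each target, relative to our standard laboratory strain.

1. Mate deficiency males to standard-strain females. This matches the controls' mothers, whereas carrier mothers can make eggs that inflate zygotic expression and mimic full compensation.
2. Set up the reverse mating for every deficiency. Evidence on these effects is limited, and each stock may shift expression up, down or not at all.
3. Compute R = mean one-copy count / mean control count separately by direction, because pooling would hide any bias.
4. Tabulate 100 × (2R − 1) from carrier fathers, noting the reverse result beside it. Precise droplet counts cannot correct for different eggs.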